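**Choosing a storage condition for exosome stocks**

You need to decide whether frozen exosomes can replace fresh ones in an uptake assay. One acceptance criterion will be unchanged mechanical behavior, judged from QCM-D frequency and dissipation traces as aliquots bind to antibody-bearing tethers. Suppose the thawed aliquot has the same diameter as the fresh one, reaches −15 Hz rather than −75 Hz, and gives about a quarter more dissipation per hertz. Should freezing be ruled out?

**First action:** Go back along the fresh aliquot's curve and compare the two samples at the same frequency shift. Here |Δf| = 12 Hz would serve, provided it is well above noise.

**Reason:** Dissipation from tethered exosomes grows roughly as |Δf|^0.85, so ΔD/|Δf| is about 40% higher at a tenth of the signal. A fivefold smaller shift raises it by roughly a quarter with no change in the vesicles. Simply losing material during storage could therefore make a good stock fail. Straight-line extrapolation to zero shift will not rescue the comparison, because its intercept moves with the range fitted.

**Procedure:**

1. Use the same running buffer and tether for both aliquots, removing any cryoprotectant.
2. Take both traces from one overtone, with identical frequency normalization.
3. Set Δf and ΔD to zero immediately before binding, since offsets distort small-signal ratios.
4. Read ΔD at 12 Hz in every replicate.

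**Decision:** If the matched values agree within your acceptance margin, pass the frozen stock on this criterion. If a reproducible gap exceeds that margin, keep using fresh material.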